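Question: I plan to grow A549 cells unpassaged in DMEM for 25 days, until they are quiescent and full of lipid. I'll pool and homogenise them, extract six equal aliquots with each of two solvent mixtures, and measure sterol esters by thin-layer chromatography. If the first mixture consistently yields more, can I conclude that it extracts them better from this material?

Best answer: Most people would ask about variation between dishes, but pooling removes that. What caught my eye was harvesting by mature appearance, because cells can look accomplished while their more demanding functions fail. Old A549 cultures store lipid while metabolism declines and many cells die. Their surfactant secretion per unit protein peaks around day 7, and scarcely any phosphatidylglycerol is being made by day 25.

Yours may well be in that state, but it would mislead you only if you inferred something about their performance. You are comparing solvents on one homogenate, so both receive the same sterol esters, however unhealthy the source. Yes, your conclusion would hold. Keep the harvest date, extract the aliquots as planned, and compare the mean yields.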